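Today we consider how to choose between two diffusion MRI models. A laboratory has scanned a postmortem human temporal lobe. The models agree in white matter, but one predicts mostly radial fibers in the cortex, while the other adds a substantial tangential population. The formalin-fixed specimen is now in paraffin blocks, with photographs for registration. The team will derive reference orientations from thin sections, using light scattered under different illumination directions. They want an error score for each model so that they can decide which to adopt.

The customary route is to dewax the sections, image them and score the models, but dewaxing removes the signal this decision needs. After xylene, unstained tissue is almost transparent. White matter still gives reassuring orientations, while gray matter falls into noise. You would be ranking the models against noise exactly where they disagree. Staining retrieves only some cortical orientations, whichever stain you pick.

So acquire your reference, by computational scattered light imaging, while the sections are still in paraffin. They then scatter strongly, probably because wax increases refractive index contrast around fibers, including unmyelinated ones.

Begin by cutting at about 5 µm, floating the sections onto glass and drying them below the wax's melting point. Omit xylene, alcohols, stains and solvent-based mountants. Clean the bare glass. Choose the exposure on a waxed section, which may need only a tenth or less of your usual time, and keep it fixed. With illumination at about 45°, photograph a complete circle in 10–15° increments.

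Next, divide every frame by the blurred, normalized diffuser frame for its angle. At each pixel, pair intensity peaks lying roughly 180° apart and calculate (φ₁ + φ₂)/2, modulo 180°. That is the in-plane orientation, and additional pairs mark crossings.

Now examine the cortex. The advantage of wax has only sparse, qualitative support, so require distinct peak pairs and coherent directions that persist into neighboring sections. Only afterward should you dewax, stain and rescan for landmarks, confirming that white matter orientations agree.

Finally, register the paraffin maps to the MRI and project each model's directions into the section plane. For an absolute difference d between 0° and 180°, the error is the smaller of d and 180° − d. Summarize cortex separately, using only maps acquired in wax. Remember that this reference cannot separate axons from other aligned structures.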